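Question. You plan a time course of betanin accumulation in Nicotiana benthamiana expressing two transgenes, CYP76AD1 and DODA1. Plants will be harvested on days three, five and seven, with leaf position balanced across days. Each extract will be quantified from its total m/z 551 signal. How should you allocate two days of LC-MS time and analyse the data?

Model answer. Leaf age might seem the chief threat, but balancing leaf position deals with it.

The weakness is that one signal stands for one compound in a mixture of relatives. Anything sharing that signal gets counted, however many replicates are run. Selections for self-cleaving DNA suffer similarly when folded, uncut strands migrate with the product and inflate apparent activity. Here the plant chooses the glucose position, so the "betanin" curve could largely describe an isomer.

Without an added glucosyltransferase, the leading candidate is gomphrenin I, probably made by host glucosylation of betanidin at position 6 instead of 5. Both give m/z 551 and absorb near 538 nm. Spend the first day resolving both standards on C18 and spiking each separately into pooled extract. On the second, run several leaves per harvest, integrating each isomer separately at its verified retention time.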